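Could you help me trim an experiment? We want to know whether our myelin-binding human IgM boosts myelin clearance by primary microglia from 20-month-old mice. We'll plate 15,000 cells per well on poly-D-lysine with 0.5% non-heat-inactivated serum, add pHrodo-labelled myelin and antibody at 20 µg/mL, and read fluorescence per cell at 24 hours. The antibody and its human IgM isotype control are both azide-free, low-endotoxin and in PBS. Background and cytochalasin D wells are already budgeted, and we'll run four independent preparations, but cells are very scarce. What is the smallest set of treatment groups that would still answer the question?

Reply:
The tempting minimum is your antibody against its isotype control, so the question is whether anything stops that control from standing in for untreated cells. Formulation does not, since both proteins are in PBS without azide and with little endotoxin. There is no need for groups testing either contaminant.

Unheated serum can supply complement, and microglia make some themselves, so IgM bound to myelin could promote uptake through complement receptors. That would be a mechanism for the effect you want to detect, which means heat-inactivated serum and receptor blockade can wait. Aged microglia also carry autofluorescent lipofuscin, but your background and cytochalasin D wells already cover that and any signal from uninternalised myelin.

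The harder issue is what the isotype control contains. Human IgM sold for this purpose usually comes from pooled plasma or a patient's monoclonal paraprotein. Pooled material includes natural antibodies that recognise phospholipids and damaged membranes, and some paraproteins bind myelin components. Myelin debris is therefore an unusually plausible target for a supposedly irrelevant IgM. If the control promotes uptake too, two equal readings could mean that both antibodies work or that neither does. If it depresses uptake, your antibody could look helpful without raising clearance above normal. Neither of your budgeted controls measures normal uptake, so they cannot resolve this. It is only a risk, but discovering it afterwards would cost another set of 20-month-old mice.

I would run three groups, all with labelled myelin and the same serum: PBS vehicle, isotype IgM at 20 µg/mL and your antibody at 20 µg/mL. Put all three in each of the four preparations and compare within preparation, giving up technical replicates before giving up a group. An increase over both controls would support a specific boost in myelin delivery to acidic compartments, which is the part of clearance that pHrodo reports. I am fairly confident this is the smallest design that stays interpretable whichever way the result falls.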